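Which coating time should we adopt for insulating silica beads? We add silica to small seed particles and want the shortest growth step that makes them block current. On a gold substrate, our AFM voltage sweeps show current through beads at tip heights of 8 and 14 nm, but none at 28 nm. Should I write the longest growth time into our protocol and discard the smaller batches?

Keep those batches, and calibrate with known insulating and conducting particles before fixing the time. Even good insulators can appear conductive below roughly 20 nm because current leaks between tip and substrate. That figure is unsettled and much lower in some labs, so verify it locally.

Run vaterite and gold particles spanning your heights with unchanged substrate, tip type and settings. Plot low-bias slope against contact height, and find where vaterite flattens into noise while gold stays high. Reject only batches that conduct above that point. Smaller beads may already insulate perfectly well.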